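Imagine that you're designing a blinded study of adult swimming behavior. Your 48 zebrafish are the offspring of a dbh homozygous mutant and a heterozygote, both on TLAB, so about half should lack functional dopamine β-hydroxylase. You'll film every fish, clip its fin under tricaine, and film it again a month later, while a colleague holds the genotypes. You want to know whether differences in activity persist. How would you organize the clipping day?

Most of you would make up the usual 0.16 mg/ml. But adult homozygotes often die after a clip at that dose, so you could lose the very fish you need to film again. They survive 0.08 mg/ml. Now, that's anecdote, from one allele on this background, so check it as you work.

Start the very first fish at 0.08 mg/ml. Make sure each animal is unresponsive before you cut, because we can't yet say that half strength is enough for the heterozygotes. Be quick and gentle. Note how deeply each fish goes under, how long it's exposed, how it recovers and whether it lives. Then have your colleague compare those notes by genotype, which keeps you blind.

Why do the mutants die? We don't know. Knowing which enzyme they lack hasn't given us the answer.

So here is your rule. If the fish go properly under and the homozygotes survive, stay with the half dose. If they're too light, or deaths pile up among homozygotes, put down the scissors and go over the anesthetic and handling with your veterinarian.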